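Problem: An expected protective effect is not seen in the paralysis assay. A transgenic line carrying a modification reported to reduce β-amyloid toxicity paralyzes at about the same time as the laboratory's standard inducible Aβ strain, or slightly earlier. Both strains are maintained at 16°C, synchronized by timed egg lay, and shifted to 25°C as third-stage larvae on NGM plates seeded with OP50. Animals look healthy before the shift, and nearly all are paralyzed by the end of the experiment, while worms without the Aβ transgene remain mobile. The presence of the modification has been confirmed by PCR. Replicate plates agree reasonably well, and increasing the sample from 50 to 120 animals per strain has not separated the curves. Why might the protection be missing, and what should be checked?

The likeliest explanation is that the strains differ in more than the modification, and that difference masks the protection. The assay is working, and more animals will not correct a systematic bias. Check the following, in order:

- Aβ dose may be higher in the modified line, particularly if it carries an independently integrated array. Compare Aβ by western blot before paralysis begins, using three biological replicates and a loading control. If levels differ, use expression-matched lines or, for a separate modifier, cross it into the standard strain.
- Markers or background may differ. In this assay, rol-6 rollers tend to paralyze later than strains with the same construct and an intestinal GFP marker. If the standard strain rolls, as CL4176 does, and the modified line has the GFP marker, that delay could hide real protection. Compare full genotypes, confirm smg-1(ts) in both, and use an outcrossed control expressing wild-type Aβ with the same marker.
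- The modification may be present but inactive, since PCR shows only that the DNA is there. Sequence it and check its RNA or protein. If it is on an extrachromosomal array, score only carriers from two or three independent lines.
- The strains may be at different stages when shifted. A timed egg lay matches age but not development, so confirm L3 by morphology and stagger the lays if necessary.
- Induction may overwhelm a modest benefit. Compare your conditions with the original report, and try a gentler shift to about 23°C with a longer scoring window.

The quickest start is to look at whether one strain rolls and the other does not, read the strain records, and run the blot. Then repeat against a matched control, ideally siblings with and without the modification. Use 50 to 100 animals per strain on coded plates, score every two hours, and run three independent experiments. Including the original authors' strain and its control would show whether the effect is detectable in your hands.

If matched strains with equal Aβ and a working modification still overlap, the protection probably does not hold under these conditions. Report the difference in median paralysis time with its confidence interval.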